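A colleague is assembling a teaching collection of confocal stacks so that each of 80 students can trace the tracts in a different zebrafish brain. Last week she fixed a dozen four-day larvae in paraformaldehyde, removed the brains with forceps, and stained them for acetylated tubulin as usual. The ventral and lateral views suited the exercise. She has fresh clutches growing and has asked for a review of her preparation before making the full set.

Fix the new larvae in 2% trichloroacetic acid (TCA) instead of paraformaldehyde, so that a short collagenase digestion can free all the brains together. Her present preparation is sound, but 80 dissections at roughly five minutes apiece would consume nearly seven hours. TCA precipitates proteins without cross-linking them, which probably leaves connective tissue more digestible. She should not count on collagenase doing the same for leftover paraformaldehyde specimens.

She should make the fixative in PBST, meaning phosphate-buffered saline (PBS) containing 1% Triton X-100, and leave anesthetized larvae in it for several hours at room temperature or overnight at 4°C. After several PBST rinses, they go on a rocker in 1 mg/mL collagenase in PBS for 10–20 minutes. She needs to watch them and wash out the enzyme with several changes of PBST as soon as they start breaking up, or when 20 minutes have passed. Gentle swirling in a Petri dish of PBST then separates eyes and brains from the bodies. Many brains will trail a spinal cord.

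The collected brains need neither methanol nor proteinase K. An hour of blocking in PBST with 5% normal goat serum and 2% bovine serum albumin is followed by anti-acetylated tubulin at 1:1,000 overnight at 4°C, washes, and secondary at 1:500 for another night at 4°C. She can mount them in PBS in wells of layered electrical tape, just deep enough that moving the coverslip rolls each brain.

There are no firm figures for yield or for quality relative to dissection. She should first try 10, 15 and 20 minutes at room temperature on a few larvae, count the whole brains recovered, and inspect the stained tracts for breaks. Fragmented brains call for less time.

If the class also needs bright-field anatomy, she should dissect a few paraformaldehyde specimens for that, because TCA obscures such detail. It also preserves some antigens poorly, so extra markers need paraformaldehyde controls.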